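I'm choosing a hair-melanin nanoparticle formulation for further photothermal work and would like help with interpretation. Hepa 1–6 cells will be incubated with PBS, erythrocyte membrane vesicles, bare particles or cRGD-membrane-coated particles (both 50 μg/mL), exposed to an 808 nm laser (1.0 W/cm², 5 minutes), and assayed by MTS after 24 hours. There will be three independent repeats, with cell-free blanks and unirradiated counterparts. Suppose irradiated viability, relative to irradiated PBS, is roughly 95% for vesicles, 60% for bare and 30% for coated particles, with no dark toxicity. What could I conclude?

MTS was designed for nearly transparent cultures in which only cellular metabolism produces colour at 490 nm. Melanin departs from that because it absorbs there and is redox-active. At 50 μg/mL it could add roughly a tenth to a few tenths of an absorbance unit if left in the well, and less after washing. Particle-matched blanks cover the first case, and substantial signal from cell-bound particles would tend to show as raised readings in your unirradiated wells. Any remainder would make cells look more viable, especially with the better-retained formulation, so it is unlikely to create the coated particles' advantage.

The laser itself might also warm the cultures, but water and unpigmented cells absorb weakly at 808 nm, so five minutes at this intensity should add a few degrees at most. Your values are already relative to irradiated PBS, and comparing that with unirradiated PBS will reveal any effect of light alone. It cannot plausibly explain a fall to 60% or 30%.

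The remaining question is why coating helps. cRGD could increase binding and uptake, but the membrane could also change dispersion and contact with cells. That limits what you can say about mechanism without changing which formulation performs better.

If the repeats agree, you can conclude that both particles cause light-dependent loss of metabolic viability, that vesicles alone do essentially nothing, and that the coated formulation is more effective, giving about a 70% reduction against 40%, with no detectable dark toxicity at this dose. Assuming 50 μg/mL refers to melanin in both, that is a direct comparison, and I would take the coated particles forward. To attribute the gain specifically to cRGD targeting, you would need membrane-coated particles lacking cRGD or competition with free peptide.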